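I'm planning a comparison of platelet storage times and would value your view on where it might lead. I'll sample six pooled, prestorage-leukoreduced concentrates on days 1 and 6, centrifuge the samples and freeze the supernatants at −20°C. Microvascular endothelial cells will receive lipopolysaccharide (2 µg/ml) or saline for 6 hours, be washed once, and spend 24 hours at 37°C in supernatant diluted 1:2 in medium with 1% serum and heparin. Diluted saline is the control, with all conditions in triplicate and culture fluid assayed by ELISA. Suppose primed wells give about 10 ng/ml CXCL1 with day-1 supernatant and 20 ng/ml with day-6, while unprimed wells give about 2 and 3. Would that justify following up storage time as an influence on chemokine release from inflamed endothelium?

The CXCL1 reaching the ELISA has two possible sources, the concentrate and the endothelium. Platelets can release it during storage even after leukoreduction, and soluble chemokine would survive centrifugation, freezing and dilution to be counted alongside the cells' own product. However, the same supernatant goes into primed and unprimed wells. Carryover, including any cross-reacting platelet chemokine, would have to add about 10 ng/ml between days to explain the primed result, yet unprimed wells contain only 3 ng/ml in total and rise by just 1. Unless unprimed cells clear far more chemokine than primed cells, which is unlikely at this scale, carryover explains roughly a tenth of the rise at most.

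On the cellular side, the wash removes most CXCL1 made during priming but leaves some lipopolysaccharide. Plasma supplies soluble CD14 and lipopolysaccharide-binding protein, so this residue could keep stimulating the cells and inflate the comparison with saline. Both storage ages supply plasma from the same pools and meet the same residue, however, so a difference between them still points to something that changed during storage.

Once secreted, some CXCL1 stays on cell-surface heparan sulfate and is left behind when fluid is collected. Platelet factor 4 accumulating in older concentrates could displace it and mimic greater production. Heparin in every well should already favour the soluble form and bind much of that competitor, making a twofold shift from displacement alone unlikely.

The result would therefore justify follow-up, provided the direction is reasonably consistent across the six paired pools. Storage adds about 10 ng/ml in primed wells against 1 in unprimed wells, although the proportional contrast, twofold against 1.5-fold, is more modest evidence of specific synergy. Assaying diluted supernatant incubated without cells and measuring endothelial CXCL1 mRNA would be useful next steps to quantify carryover and establish whether synthesis increases.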